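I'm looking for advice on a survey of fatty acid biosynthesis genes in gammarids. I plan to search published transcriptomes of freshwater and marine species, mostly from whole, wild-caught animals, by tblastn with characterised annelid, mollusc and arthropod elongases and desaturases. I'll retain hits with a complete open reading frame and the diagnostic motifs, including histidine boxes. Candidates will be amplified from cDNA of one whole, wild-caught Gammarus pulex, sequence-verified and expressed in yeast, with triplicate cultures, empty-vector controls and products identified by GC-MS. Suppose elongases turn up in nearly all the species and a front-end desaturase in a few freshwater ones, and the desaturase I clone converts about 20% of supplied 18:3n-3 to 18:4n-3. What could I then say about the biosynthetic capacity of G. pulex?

Let's start with what goes into the tube. A whole wild Gammarus carries gut contents and surface passengers, commonly including ciliates and, in fresh water, bdelloid rotifers. Lysis releases their RNA too, oligo-dT primes their messages, and PCR amplifies a rare foreign transcript perfectly well. Complete reading frames and histidine boxes don't help us, because the passengers' enzymes have both.

How much contamination would we need? Only enough to assemble one contig or seed one PCR, which is easily reached. The distribution also points that way. Elongases in nearly every species fit inherited genes, whereas a desaturase in a few freshwater samples fits habitat-specific passengers. Recovering it from another whole wild animal repeats the same exposure.

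Could the yeast, medium or derivatisation create the product? Baker's yeast lacks Δ6 desaturase, and the empty-vector control undergoes the same handling, so 20% conversion is convincing. It tells us what the enzyme does, but not whose it is.

We can therefore say that the sample contained a functional Δ6 desaturase, but not that G. pulex can perform this step. A passenger, quite plausibly a rotifer, is the likelier source. The elongases are probably the gammarids' own, subject to phylogenetic and functional checks, but cannot establish a complete pathway. We should place the desaturase in a tree including rotifers, protists and algae, screen the positive transcriptomes for their marker genes, and test cleanly dissected muscle and gut-free internal tissues. Finding the gene linked to unmistakably amphipod genomic sequence would settle ownership.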